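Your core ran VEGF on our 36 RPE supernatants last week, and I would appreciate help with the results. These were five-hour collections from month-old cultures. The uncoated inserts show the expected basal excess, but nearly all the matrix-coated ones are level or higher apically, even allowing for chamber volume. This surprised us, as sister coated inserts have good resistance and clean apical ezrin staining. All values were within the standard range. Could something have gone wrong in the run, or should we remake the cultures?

I wouldn't remake the cultures. On coated inserts, a five-hour collection can make well-polarised cells look level or reversed, which would fit the good resistance and ezrin in your sister inserts. The cause is uncertain, but the coating may hold back basally secreted VEGF. Matrix can slow its passage, and heparan sulfate in basement membrane extracts binds the common VEGF isoforms. The basal excess may also depend on slow apical clearance, which short collections miss.

A run failure is unlikely, since the uncoated samples behaved as expected and everything was in range. If coated samples were grouped on the plate or diluted differently, though, we should check the plate map, duplicates and dilution factors.

To compare polarity across coatings, stain sister inserts for BEST1, using frozen cross-sections or confocal side views that resolve both surfaces. Divide basolateral by apical fluorescence, each per unit signal area. Values above one indicate correct polarity, and VEGF alone shouldn't overrule that.

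If secretion itself matters, I would do the following:

- Collect from the existing cultures for 24 and 48 hours, with uncoated inserts alongside. A basal excess emerging with time implicates the short collection. Allow for extra dilution, and keep comparing total amounts per chamber.
- Add a known amount of VEGF165 above cell-free coated and uncoated inserts, then sample both chambers at five and 24 hours. Slower arrival below indicates hindered passage, and lower total recovery suggests binding. Include a coated insert with medium alone, since some extracts contain VEGF.
- Send us a few leftover pairs to rerun at two dilutions with a VEGF spike. Agreement between dilutions and roughly 80 to 120% recovery would argue against assay interference. If recovery is poor, further dilution usually helps.

If the coating is responsible, try the longer collection or a thinner coat next time. Neither is sure to remove the effect, so compare VEGF ratios only within a coating condition. If VEGF crosses freely and the pattern persists at 48 hours, the matrix may really be changing secretion. In that case, measure resistance on the very inserts you sample, because a leak can level the two chambers, and check that PEDF is predominantly apical.

Keep the remaining supernatants aliquoted at −80 °C, as they could serve for that PEDF measurement without another collection.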